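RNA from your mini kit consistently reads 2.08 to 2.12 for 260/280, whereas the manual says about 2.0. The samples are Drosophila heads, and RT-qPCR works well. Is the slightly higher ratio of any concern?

No, 2.08 to 2.12 is normal for clean RNA. The manual's 2.0 is approximate, and readings shift slightly with the instrument and the pH of the eluate. With consistent ratios and RT-qPCR working well, you can carry on as you are. Just blank with the same solution you elute in.

If you ever check these samples on a gel or Bioanalyzer, Drosophila 28S rRNA naturally separates on heating into two pieces that run near 18S, so don't mistake that for degradation.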